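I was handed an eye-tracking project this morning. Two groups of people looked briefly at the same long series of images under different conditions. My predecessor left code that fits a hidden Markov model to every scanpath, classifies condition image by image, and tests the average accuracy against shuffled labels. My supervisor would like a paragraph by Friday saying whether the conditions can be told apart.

What would change if I ran this twice? The fits start from random values, so the features would. I am tempted to trust averaging over images, but the remaining wobble can still carry a weak effect across the significance threshold. The shuffles won't warn me, since they all reuse the same fits.

So I'll commit to ten seeds now and redo everything under each, keeping the states' number and order consistent. I'll begin with one principal component and cross-validate each image, estimating scaling, component and classifier inside the training folds, with conditions pooled for scaling.

For each seed I need about 2,000 participant-level shuffles, each cross-validated afresh. My p-value is one plus the number matching or beating my accuracy, divided by 2,001. If those shuffles average well above 50% with balanced groups, I'll hunt for leakage before believing anything.

Friday's paragraph needs a table of all ten runs, showing mean, median, shuffled accuracy and p. If only some are significant, I'll write "fragile". I'll also examine fixation counts and durations before suggesting that gaze was unaffected.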